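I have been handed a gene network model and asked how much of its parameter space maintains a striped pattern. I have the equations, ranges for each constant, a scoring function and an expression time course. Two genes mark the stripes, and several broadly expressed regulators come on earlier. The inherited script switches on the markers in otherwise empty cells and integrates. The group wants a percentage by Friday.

What will a failure mean? Either the parameters cannot sustain stripes, or the run never reached them. Empty cells invite the second outcome. An early repressor that ought to be there needs time to accumulate, and meanwhile a marker can latch on in the wrong place. Sprinkling noise on the zeros would tell me nothing, since the repressor would still be almost missing.

So I need the early regulators already in balance, and that balance changes with every draw. Inside the sampling loop, I will isolate their equations in one cell, turn off later inputs, and solve production minus loss equals zero. I will root-find from several guesses, because there may be multiple solutions and integration might oscillate. Those values go wherever the time course shows expression. Then I add the markers, leaving absent species and those whose induction we are testing at zero.

The percentage could rise several-fold, but I cannot assume that carries across models. I will report both starts on matched draws, noting that mine is an approximation and an easier test.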